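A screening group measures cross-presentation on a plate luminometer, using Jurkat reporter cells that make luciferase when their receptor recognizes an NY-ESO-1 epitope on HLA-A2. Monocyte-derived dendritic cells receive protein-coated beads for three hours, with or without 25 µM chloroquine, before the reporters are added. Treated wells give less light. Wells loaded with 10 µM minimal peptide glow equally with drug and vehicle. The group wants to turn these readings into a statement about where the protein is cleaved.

At 10 µM, the control peptide probably saturates the reporters. Write light output as L = f(M × p), where M is surface HLA-A2, p is the fraction carrying epitope, and f rises to a plateau. Beads give small p, so reducing either factor dims the signal. Excess peptide keeps f on its plateau even when M falls.

Light therefore cannot identify which factor changed, and this chloroquine exposure can lower M. Evidence for that is sparse, so measure it by staining identically treated cells. Per donor, calculate R = (drug fluorescence − background) / (vehicle fluorescence − background). Also retest peptide diluted to match the bead signal. If R is below one, report drug sensitivity with processing and HLA-A2 loss unresolved. Dividing L by R is no correction, because f is nonlinear.

To isolate p, use inhibitors verified to preserve M and viability. Inhibition by both 0.25 µM epoxomicin and 10 µM MG132 supports cytosolic processing, pending TAP blockade. Finally, TLR4 signaling can make p proteasome-dependent, so assign routes separately with and without 100 ng/ml LPS accompanying the beads.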